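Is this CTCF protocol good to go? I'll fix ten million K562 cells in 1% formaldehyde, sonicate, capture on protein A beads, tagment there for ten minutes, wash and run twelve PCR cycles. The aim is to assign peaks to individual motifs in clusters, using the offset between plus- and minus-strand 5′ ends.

Best answer: Not quite. You're triangulating from fragment ends after a step that replaces them. That goes wrong if pieces no longer containing the target get read as well.

Tn5 probably keeps such pieces tethered to the beads, so your plus-strand ends could land beyond CTCF and your minus-strand ends before it. Distinct motifs would blur together.

For yeast factors, on-bead tagmentation mixes strands this way and favours longer inserts, giving poorer resolution than ligation. I'd suspect the same in human cells, and switch. Sonicate short, elute, reverse crosslinks, purify, end-repair, A-tail and add adapters with T4 DNA ligase. If you'd like to keep Tn5, first try both on one sample. Plot each strand around isolated motifs over 200 bp and 2 kb, and keep it only if the strands separate as cleanly, without extra shoulders.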